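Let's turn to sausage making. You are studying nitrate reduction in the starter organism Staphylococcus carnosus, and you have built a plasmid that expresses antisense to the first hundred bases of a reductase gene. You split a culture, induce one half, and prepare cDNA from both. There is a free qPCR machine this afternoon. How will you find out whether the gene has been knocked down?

Anchor one primer inside the targeted stretch, near +20, and the other outside, near +180. Why? With both inside, you also amplify your antisense and its plasmid. With both downstream, you may see hardly any change, because the message can vanish at the paired site while its tail survives. By bridging the edge, you ask whether the message is still continuous where the antisense binds. Now, the evidence here is narrow and labs differ, so test it by running a downstream pair alongside. If only the bridging signal drops, the loss is local.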